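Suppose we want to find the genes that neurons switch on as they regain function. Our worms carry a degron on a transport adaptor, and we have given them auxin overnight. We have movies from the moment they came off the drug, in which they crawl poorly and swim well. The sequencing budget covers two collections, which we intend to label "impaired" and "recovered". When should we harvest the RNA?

Those labels need evidence first. Behaviour can trail protein loss by many hours, and protein can stay scarce for days after washout. Your "recovered" worms might therefore be regaining their crawl while losing their swim, mixing repair with decline in your gene list.

Before sequencing, time each behaviour's failure over 24 hours of continuous auxin at your chosen stage, since delays from other proteins may not transfer. Then follow protein and both behaviours at 0, 24 and 48 hours after your pulse, alongside age-matched controls. Choose harvests from those curves, and name the behaviour that each label describes.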